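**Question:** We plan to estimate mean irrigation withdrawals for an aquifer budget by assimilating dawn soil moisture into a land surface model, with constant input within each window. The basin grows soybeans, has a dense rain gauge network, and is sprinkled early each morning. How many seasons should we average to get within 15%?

**Best answer:** Rain mistaken for irrigation is the usual fear, but your gauges largely cover that. However, every replicate will share one unverified assumption, and a fit offsets a wrong assumption in the same direction each time. Polymer researchers who ignore a film's sliding on its support get convincing fits with too low a viscosity, however many films they measure. Your assumption is constant input, and it could exaggerate withdrawals every year.

Pulsed water can hold modelled soil wetter than an equal steady supply. Because 0.01 cm³/cm³ can translate into 20% or more of irrigation, your average could settle about 50% high despite superb weekly correlation. This isn't found in every lab, so retrieve a synthetic morning-watered season under both schedules to measure your own bias. Then adopt the real hours, and choose the number of seasons from the remaining scatter only once bias is comfortably below 15%.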